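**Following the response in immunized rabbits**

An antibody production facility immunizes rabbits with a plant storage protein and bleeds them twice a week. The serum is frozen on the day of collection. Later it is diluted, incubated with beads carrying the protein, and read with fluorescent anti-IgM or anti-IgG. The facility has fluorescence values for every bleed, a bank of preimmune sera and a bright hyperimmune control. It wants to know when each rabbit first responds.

Prompt freezing preserves complement, which probably coats bead-bound antibodies and blocks the detection reagent. Signals can fall roughly two- to tenfold, so faint early bleeds read as negative while the hyperimmune control still passes. Further dilution may recover plentiful IgG, but scarce IgM can stay invisible.

Split some early, peak, late and preimmune sera. Heat one portion of each, undiluted, at 56°C for 30 minutes, once only. Assay both portions at 1:20, 1:40, 1:80 and 1:160 for each isotype, and divide heated by unheated median fluorescence. Suspect interference if this ratio clearly exceeds that of preimmune sera, or if unheated signal climbs with dilution.

Heating can also lift the background. For every isotype, treatment and dilution, calculate a separate cutoff as the mean plus three standard deviations of about 25 negatives. Then run all bleeds under the condition that best distinguishes weak positives, considering heated serum at 1:20 first.

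These figures rest on limited mouse work, and findings elsewhere are mixed. Keep the heating step only if your paired rabbit samples show better separation.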